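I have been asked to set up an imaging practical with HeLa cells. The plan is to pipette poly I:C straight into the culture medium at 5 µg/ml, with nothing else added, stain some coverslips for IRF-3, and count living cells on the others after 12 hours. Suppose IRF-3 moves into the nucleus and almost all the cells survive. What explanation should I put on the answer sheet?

Could the survival mislead me? It could if I used it to explain what poly I:C does inside the cytoplasm. There it activates PKR, which makes signalling through the TLR3 adaptor TRIF lethal to HeLa cells, and I would need single and double knockouts to separate their contributions.

But our poly I:C only goes into the medium, a route that does not activate PKR in these cells. Nuclear IRF-3 with little death is just what endosomal sensing should produce. I will write down ordinary TLR3 signalling and run the practical as planned.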